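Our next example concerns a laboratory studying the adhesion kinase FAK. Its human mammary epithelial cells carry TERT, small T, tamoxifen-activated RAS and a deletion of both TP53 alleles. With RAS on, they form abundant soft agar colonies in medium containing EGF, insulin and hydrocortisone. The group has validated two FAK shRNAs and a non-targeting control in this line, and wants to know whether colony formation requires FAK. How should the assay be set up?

Begin by asking why the controls grow so well. In mammary cells with intact p53, a steady supply of these three supplements can permit so many colonies that the effect of removing p53 disappears. There, you would leave the supplements out for the first three days in agar, with RAS on, to lower the background.

Now look at this genotype. Both copies of TP53 are gone in every arm, so there is no p53 response for the medium to conceal. Plentiful control colonies are expected, and they are just what you need to measure a decrease. Run the standard assay.

First, expand all three lines in complete medium without inducer, and check that they are healthy and that the knockdown has held.

Second, pour a 0.6% agar base in complete medium. Plate equal numbers of viable single cells above it in 0.35% agar, and add a liquid overlay. Include the supplements and inducer in all three from day zero. These agar concentrations are conventional starting points.

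Third, prepare uninduced wells for each line, so that you can see how much growth depends on RAS. Use the same volumes everywhere.

Fourth, feed every two to three days with complete medium, adding fresh inducer to the induced wells.

Fifth, at about three weeks, count colonies above a size chosen in advance. Divide by the number of cells plated, and compare each hairpin with the control across independent experiments.

Finally, follow the same lines on plastic, because a hairpin that slows all proliferation will also reduce colonies.

If both hairpins cut colony formation while largely sparing attached growth, you have evidence that FAK supports anchorage-independent growth in this p53-null line.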